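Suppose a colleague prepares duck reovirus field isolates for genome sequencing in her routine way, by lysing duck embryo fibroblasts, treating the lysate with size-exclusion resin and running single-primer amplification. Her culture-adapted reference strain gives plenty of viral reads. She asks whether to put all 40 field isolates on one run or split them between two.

The usual approach is to choose from the reference strain's yield, but that can badly overstate field yields. In avian reovirus from chicken cell lysates, host material survives resin and can leave only a few percent of reads viral. Duck cells may do likewise.

Before reverse transcription, she should hybridize probes against duck ribosomal and mitochondrial RNA, digest with RNase H and DNase I, and clean up with beads. She should then pilot several depleted field isolates, and choose one run only if their yields would cover every segment with 40 pooled.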